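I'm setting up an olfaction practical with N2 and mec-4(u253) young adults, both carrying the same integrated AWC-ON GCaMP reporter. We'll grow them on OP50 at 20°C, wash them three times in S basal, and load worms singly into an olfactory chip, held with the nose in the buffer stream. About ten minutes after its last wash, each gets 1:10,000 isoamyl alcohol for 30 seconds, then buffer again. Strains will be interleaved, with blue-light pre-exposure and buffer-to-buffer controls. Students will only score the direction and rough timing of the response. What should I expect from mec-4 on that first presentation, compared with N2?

The first thing to consider is where the mutation acts. MEC-4 is a channel subunit in the six gentle-touch neurons, whereas AWC detects odour in its own cilia through receptors, cGMP and the TAX-2/TAX-4 channel. Odour closes that channel and lowers calcium, and removal produces a rebound. None of those steps needs MEC-4, so any difference would have to be indirect.

An indirect effect is plausible, because lifelong loss of touch can alter neuropeptide signalling and olfactory behaviour, and the two strains may feel the chip's squeeze differently. But your dilution is roughly 0.9 mM isoamyl alcohol, a strong stimulus for a neuron that responds to far less. Modulation might change the size of the signal or its transmission to interneurons, but it would have to abolish the response, reverse it or delay it by many seconds to change what your students write down.

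Time off food is similarly small in its consequences here. Ten minutes is enough to shift foraging behaviour, but AWC responds well in that state, and both strains get the same wait. Nor should adaptation hide anything, since this is the first presentation and lasting desensitisation takes much longer than 30 seconds. Blue light and the flow switch could produce misleading transients, but your pre-exposure and buffer-to-buffer controls already cover them.

I would therefore expect mec-4 to look like N2. Fluorescence should begin falling within a few seconds of odour arrival and stay low during the pulse. When buffer returns, it should rise within a second or two, overshoot the starting level, peak within roughly ten seconds and decay over tens of seconds. The initial dip may be faint in worms of either strain with dim resting fluorescence, making the rise on removal the easier feature to score. I am very confident about the shared direction and fairly confident that students will see no consistent timing difference, so run the practical as you have described it.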